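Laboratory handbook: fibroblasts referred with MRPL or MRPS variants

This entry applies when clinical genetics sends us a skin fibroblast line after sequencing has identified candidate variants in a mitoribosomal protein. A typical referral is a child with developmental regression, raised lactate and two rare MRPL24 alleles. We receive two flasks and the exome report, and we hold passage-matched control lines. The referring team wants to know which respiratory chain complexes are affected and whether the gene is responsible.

Most people would start by running the OXPHOS cocktail and reading one band per complex. That can wrongly clear complex IV, because its marker, MT-CO2, sometimes persists at control levels in these cells despite a real enzyme deficiency. Run the cocktail, but always complete steps 1 and 2 as well.

1. **Add a COX4 blot.** This nuclear-encoded subunit can drop when MT-CO2 does not, which also rules it out as a loading control. Give it a separate membrane, or a different host species and fluorescence channel, because its 17 kDa band lies near NDUFB8.
2. **Assay the respiratory chain enzymes.** Do this even if NDUFB8 is the only weak band, since that pattern can conceal a combined deficiency.
3. **Request whole-cell proteomics where feasible.** Using several controls, graph log2(patient/control mean) for all subunits, arranged by complex and by mitoribosomal subunit. Collective shifts reveal changes that single bands miss, including mild complex III loss. Complex II should be stable. A large-subunit defect may lower the small subunit too.
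4. **Use fixed reporting terms for complex IV.** These keep function and amount distinct. "Deficient" means activity below our reference range. "Reduced abundance" means that either marker or the subunit group is reproducibly below the control range. "Unaffected in these cells" requires normal activity and several normal subunits. A normal MT-CO2 band alone means "undetermined".
5. **Test causation by complementation.** Introduce wild-type cDNA or control vector into patient and control lines. Take patient/control ratios within each vector to allow for transduction effects, and expect improvement only with the cDNA. Include uncoupled respiration, because basal rates can understate rescue.
6. **Do not downgrade a variant because MT-CO2 is preserved.** This occurs even in lethal disease. Assessing translation requires pulse labeling.

These rules rest on few patients, and the false-negative rate is unknown. Low MT-CO2 still counts, and COX4 is not proven to be always more sensitive, so compare both with activity. Note in the report that fibroblasts may understate defects in heart and skeletal muscle.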